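Effects that are strongest at the outset often erode while an experiment carries on. Silenced yeast DNA, for example, initially shuts out an induced polymerase almost completely. Over generations the barrier leaks, possibly because the abundant enzyme catches momentary openings, so long induction makes strong silencing look feeble.

Seedlings on rapamycin plates can likewise resume normal root growth after a day or two, perhaps as the drug comes out of solution. Their final length suggests a weak drug. In both cases, poor timing passes for poor potency.

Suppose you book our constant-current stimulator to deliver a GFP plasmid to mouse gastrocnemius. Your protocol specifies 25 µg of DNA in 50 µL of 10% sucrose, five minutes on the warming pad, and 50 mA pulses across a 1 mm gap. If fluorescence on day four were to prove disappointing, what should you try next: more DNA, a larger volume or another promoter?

All three options assume that the condition created at the start survives until it is needed. Where a system drifts back on its own, a strong initial effect can leave almost no trace. Your short-lived condition is the low conductance that boosts the field, and your pulse arrives late, like the final root measurement. You could end up rebuilding a perfectly good plasmid. In this case it is the treatment that needs moving, and imaging can stay on day four.

Even with a bolus this large, expect some 40% of the conductance drop to vanish in a minute, taking about half the expression with it. At five minutes conductance is back to baseline or possibly higher, probably because ions have entered and fluid has dispersed.

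We recommend removing the wait first. Take a baseline reading, allow twice that voltage, and arm the unit. Use needle-mounted electrodes and pulse straight after injecting. Current divided by voltage should then be a little over half its baseline value. If it hasn't fallen, check for delay, misplacement or leakage.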